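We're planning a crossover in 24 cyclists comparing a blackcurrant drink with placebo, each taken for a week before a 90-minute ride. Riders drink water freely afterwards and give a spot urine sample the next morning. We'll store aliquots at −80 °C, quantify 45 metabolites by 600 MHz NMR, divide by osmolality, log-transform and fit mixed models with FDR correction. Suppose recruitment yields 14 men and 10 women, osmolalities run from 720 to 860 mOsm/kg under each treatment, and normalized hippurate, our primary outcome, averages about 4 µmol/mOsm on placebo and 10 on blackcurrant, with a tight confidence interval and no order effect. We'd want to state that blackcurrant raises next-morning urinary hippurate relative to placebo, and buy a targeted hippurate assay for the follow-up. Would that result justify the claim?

The result is a 2.5-fold rise in a ratio, so I first want to know whether the denominator could have produced it. Dividing by osmolality works best when urine differs mainly in water content, and a long ride followed by free drinking could disturb both water and solute excretion. But sampling is the next morning, both arms do the same ride, and osmolality spans 720 to 860 mOsm/kg under each treatment. Even the most extreme pairing gives a factor of only 1.19, leaving roughly a twofold rise in raw concentration. Could total solute output have fallen enough to mimic greater excretion? It would have to drop by about 60% on blackcurrant alone, and nothing here suggests that.

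The mix of 14 men and 10 women would matter more for a comparison between people, particularly with creatinine normalization, which depends on muscle mass. Here each rider is their own control and creatinine isn't used. Habitual diet and gut flora also vary, but pairing handles stable differences, and daily variation would mostly widen an interval that we are told is tight.

Is NMR adequate at these levels? At about 800 mOsm/kg, the values correspond to roughly 3 and 8 mmol/L. Both are comfortably measurable at 600 MHz, hippurate has distinctive aromatic signals, and it stores well at −80 °C. Measuring 45 metabolites doesn't create a selection problem, because hippurate is the primary outcome. Carryover is also unpersuasive, since hippurate clears quickly, there is no order effect, and lingering blackcurrant would tend to shrink the contrast.

The direction makes biological sense too, as gut bacteria convert polyphenols to benzoate, which is conjugated with glycine. A spot sample wouldn't establish 24-hour output, and the trial wouldn't identify the responsible ingredient or show a performance benefit, but the proposed statement claims none of those things.

Yes, I'd be highly confident that this result justifies the claim. I would state that the blackcurrant drink raises next-morning, osmolality-normalized urinary hippurate about 2.5-fold relative to placebo in these cyclists, and buy the targeted assay.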